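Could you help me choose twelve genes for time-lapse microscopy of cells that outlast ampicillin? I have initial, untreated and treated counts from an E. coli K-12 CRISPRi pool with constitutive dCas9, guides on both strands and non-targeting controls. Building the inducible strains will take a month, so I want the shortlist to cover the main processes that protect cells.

Reserve places for ribosomal genes, ranked separately by their template-strand guides. Their strong coding-strand guides disappear before treatment, so ordinary rankings miss them, while template-strand guides persist as mild knockdowns.

For essential genes lacking strong guides, average log2(treated/untreated) frequencies across template-strand guides and compare with non-targeting controls. Plot by function, expecting translation genes to shift upward together. Favor enriched genes that have modest baseline costs and end their operons. Direct evidence comes from another species, and slow growth can mimic enrichment, so confirm protection by colony counts before imaging.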